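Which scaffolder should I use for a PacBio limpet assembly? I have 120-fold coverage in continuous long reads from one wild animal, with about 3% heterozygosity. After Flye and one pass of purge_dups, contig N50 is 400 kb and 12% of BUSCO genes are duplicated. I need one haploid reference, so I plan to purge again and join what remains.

**Best answer:** Try reassembling first. Divergent alleles fork the assembly graph and break contigs, and another purge cannot mend those breaks. Removing one allele's reads lets Flye rebuild through them.

1. Align your current reads to the entire assembly, flagged haplotigs included, using LAST and last-split.
2. Drop reads assigned to haplotigs, keeping everything else, even unaligned reads.
3. Run Flye from scratch.
4. Rerun purge_dups with cutoffs from the new coverage histogram. Filtered regions now sit near 60-fold, so half depth alone no longer identifies a haplotig.
5. Repeat until no haplotigs are flagged, saving each assembly.

Choose the round that best balances N50 and BUSCO duplication, which may be an early one, and reject any with appreciably reduced completeness. Confirm that the original reads map at mostly full depth, then polish. You will get a mosaic of both haplotypes.

Support for this comes from only a few Nanopore tunicate assemblies, so check that it beats your once-purged PacBio draft.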